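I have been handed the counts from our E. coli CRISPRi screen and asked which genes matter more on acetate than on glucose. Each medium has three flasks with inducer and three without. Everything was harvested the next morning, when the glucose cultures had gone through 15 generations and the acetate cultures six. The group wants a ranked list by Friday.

Six against fifteen is what I need to deal with. Can I divide by generations? Only if log2 fold changes grow in proportion. A guide that bottoms out at −3 in both media would score −0.5 on acetate and −0.2 on glucose, a false hit that every replicate would support.

So I'll plot glucose fold changes against acetate ones. A straight line of slope 2.5 permits division. Otherwise, I'll work in counts per million, take each well-covered guide's uninduced mean in its medium as b, and turn induced abundance x into doublings: n = m + log2((x + 0.5)/b), with m the culture's generations. All six induced columns go together through limma's normalizeBetweenArrays(N, method="cyclicloess"), giving n*. I'll rebuild counts as b × 2^(n* − m), restore the original read totals and round, leaving uninduced counts alone.

Before fitting ~ condition * exposure in DESeq2, I must replot. A slope near one means exposure is simply induced or not, while 2.5 means generations of induction. This lightly tested correction could erase a real global difference, so the best hits need individual growth curves.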